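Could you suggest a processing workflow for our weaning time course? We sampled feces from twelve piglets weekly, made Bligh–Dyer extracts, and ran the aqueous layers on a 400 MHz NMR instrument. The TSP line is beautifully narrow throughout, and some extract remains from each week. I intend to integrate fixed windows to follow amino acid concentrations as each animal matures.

Ultrafilter aliquots from every week through well-rinsed 3 kDa membranes, and use their spectra to tune a baseline subtraction before integrating. Despite narrow TSP, broad background at 1–5 ppm can inflate integrals and mimic an age trend.

From every point, subtract the lowest intensity within ±W, then zero the spectrum using the mean of its signal-free first sixteenth. Try widths around 175 Hz, and apply whichever best matches the filtered baselines to all weeks, excluding the water region. Accuracy is not established, so confirm important amino acids by standard addition.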